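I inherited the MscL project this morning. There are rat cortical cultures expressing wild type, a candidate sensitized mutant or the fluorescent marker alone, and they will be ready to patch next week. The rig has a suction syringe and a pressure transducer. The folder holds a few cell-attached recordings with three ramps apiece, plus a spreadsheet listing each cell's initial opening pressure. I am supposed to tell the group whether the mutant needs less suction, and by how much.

A patch on a neuron can respond in two ways, and the mutation may show in only one. Early pulls often give partial responses, little bursts that begin at much the same pressure for either variant. Later pulls often give full responses, which are bigger, less noisy and close crisply. Presumably the cytoskeleton gradually yields. That spreadsheet could thus put a sensitive mutant at nearly twice its full threshold, and I would lose the effect by calling the later fall drift.

I need longer recordings, then. I'll pull matched pipettes within 6–10 MΩ and ramp to about 150 mmHg without stopping at the first flicker. After release and recovery I'll go again, aiming for several full responses. Ten cycles is only a starting guess, so I'll use the first day to settle the speed, rest and maximum count. Marker-only neurons get identical handling and should show nothing comparable.

For scoring, I'll have the files coded and the pressure channel hidden while I classify waveforms. Sweeps that don't regain baseline are out. Only then will I read the transducer value at the first evoked current or clear bend in the trace.

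Each cell gets a separate average for each class, and my answer comes from the full averages, with cells as replicates. If a cell never converts, its full threshold stays missing. I'll show how often that happens, how many cycles conversion takes and the partial values too.

How far do I trust this? There is little evidence across mutants, and partial thresholds may look alike partly because they sit near the suction limit. I'll see whether full thresholds flatten with cycle number and whether excised patches agree with them.

If anyone wants tension, I'll estimate τ = γ + rP/2, with adhesion γ at 1.6–3.7 mN/m, r as tip radius and suction P converted at 133 Pa per mmHg. I should also mention that early responses may better represent undisturbed neurons.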